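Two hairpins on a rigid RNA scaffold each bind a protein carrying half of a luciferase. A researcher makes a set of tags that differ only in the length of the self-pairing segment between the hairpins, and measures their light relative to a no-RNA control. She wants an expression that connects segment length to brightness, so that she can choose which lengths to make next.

Light requires the two enzyme halves to meet. Because the scaffold is rigid, the intervening helix sets both their separation and the directions they face.

An RNA helix advances about 0.28 nm and twists about 33 degrees per base pair. A segment that pairs with itself spends two nucleotides on each pair. Adding n nucleotides to a bright tag therefore gives:

- Added pairs ≈ n/2
- Rotation ≈ 33 × n/2 degrees
- Extension ≈ 0.28 × n/2 nm

A half turn thus takes roughly ten nucleotides and a full turn roughly twenty. Junction geometry can shift these, for instance to 8 and 18. Omitting the division by two makes the darkest design look well aligned.

At a half turn, the halves point apart, and signal can vanish despite flexible protein linkers. At a full turn, only the distance penalty remains, so signal partly returns. She should therefore rank by angle first.

The conversion has support from only one scaffold family. She should confirm pairing by folding each tag and look for the rebound across at least 20 added nucleotides.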